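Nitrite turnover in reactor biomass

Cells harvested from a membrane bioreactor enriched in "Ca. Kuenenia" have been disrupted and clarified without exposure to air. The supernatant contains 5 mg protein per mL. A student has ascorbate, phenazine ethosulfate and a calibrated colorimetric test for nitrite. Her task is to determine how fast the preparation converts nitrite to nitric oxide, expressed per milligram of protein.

The reaction should rest undisturbed beneath a generous gas space. Extra headspace raises activity, probably by drawing off inhibitory NO. Although the same reasoning seems to recommend a shaker, agitation has been observed to depress activity in such extracts, so using one risks an underestimate.

Dilute the supernatant 200-fold, to 25 µg/mL, in anoxic 200 mM phosphate (pH 6.2) containing 1 mM ascorbate and 0.2 mM phenazine ethosulfate. Add nitrite to 0.5 mM and close 0.3 mL portions in 20 mL vials. Keep these stationary and dark at 30 °C, beside blanks without protein.

Follow nitrite for two to four hours, because half an hour consumes too little to measure comfortably. The linear, blank-corrected consumption rate in µM/s, divided by 0.025 mg/mL, is the specific activity in nkat/mg.

The adverse effect of agitation is sparsely documented and unexplained. A student who wishes to mix should first test both conditions side by side, each against its own blank, and adopt mixing only if it proves beneficial.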